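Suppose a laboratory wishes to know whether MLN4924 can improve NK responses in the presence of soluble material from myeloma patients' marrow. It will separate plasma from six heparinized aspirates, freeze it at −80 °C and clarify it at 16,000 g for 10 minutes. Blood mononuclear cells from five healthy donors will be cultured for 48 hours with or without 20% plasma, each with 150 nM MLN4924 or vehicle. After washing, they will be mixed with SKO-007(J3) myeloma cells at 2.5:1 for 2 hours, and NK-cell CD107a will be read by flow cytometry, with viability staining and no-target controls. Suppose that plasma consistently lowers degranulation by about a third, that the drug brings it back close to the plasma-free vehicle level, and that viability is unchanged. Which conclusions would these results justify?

The material tested begins as marrow aspirate, with some admixed blood and heparin. Freezing and clarification remove cells, debris and some large vesicles, while most soluble proteins and small vesicles remain. Ordinary plasma constituents and heparin therefore enter the cultures too, and could account for some or even all of the suppression. That would matter for a claim that inhibition is specific to myeloma. The stated question, however, is whether the drug improves responses in this material, and the drug and vehicle cultures contain the same plasma.

During culture, plasma proteins may bind some MLN4924, but that would weaken its effect and could not readily create a rescue. Washing then removes most free drug and plasma before the targets arrive, making direct sensitization of the myeloma cells within two hours unlikely. At the final measurement, unchanged viability argues against selective survival, and the no-target controls reveal any spontaneous CD107a exposure.

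The results would justify concluding that these patients' marrow plasma reduces healthy-donor NK degranulation against SKO-007(J3), and that 150 nM MLN4924 restores it to about the untreated level without detectable loss of viability. The plasma-free drug arm will show whether this reflects general enhancement or a preferential relief of suppression. The conclusion concerns degranulation in mixed mononuclear cultures, so the drug may act directly on NK cells or through their neighbours. Similarly heparinized non-myeloma marrow plasma would be needed only for the further claim that the suppression is disease-specific.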